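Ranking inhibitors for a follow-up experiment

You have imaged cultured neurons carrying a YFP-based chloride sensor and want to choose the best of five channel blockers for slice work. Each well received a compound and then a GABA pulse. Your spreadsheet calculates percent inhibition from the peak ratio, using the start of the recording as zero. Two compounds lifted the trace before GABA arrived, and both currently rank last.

Each peak combines the GABA response with whatever the compound did beforehand. A blocker that depolarizes neurons can draw chloride in through the routes it spares, so an effective inhibitor may rank poorly. Discarding its wells as acidified could lose a good candidate too.

1. Apply each compound alone in tetrodotoxin, alongside matched vehicle, until the ratio settles. Report that shift, measure the GABA peak from the new plateau, and score recovery separately.
2. Rerun compounds that lift the baseline with gluconate replacing all but about 8 mM of bath chloride. Loss of the lift favors real entry. Persistence points toward pH or optics. Include a pH indicator, because the substitution can itself change pH.
3. In gramicidin current clamp, test compound, GABA and both, and determine chloride reversal separately. Passive entry requires a voltage positive to reversal.

Now rebuild the ranking, flagging compounds that change the driving force, since their percent inhibition reflects more than block. Evidence that voltage causes such baseline shifts is slim, so see whether yours survive voltage clamp.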